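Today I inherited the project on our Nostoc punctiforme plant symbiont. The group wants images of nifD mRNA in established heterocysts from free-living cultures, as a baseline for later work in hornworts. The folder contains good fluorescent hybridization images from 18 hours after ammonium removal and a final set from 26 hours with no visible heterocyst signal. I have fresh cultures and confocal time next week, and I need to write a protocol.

The old series may simply have ended too soon. Heterocysts given long ethanol treatment can lose FISH signal at roughly one day and regain it by roughly two. The likely cause is an envelope that starts tight and loosens, although that is an inference. The timing comes from a single Anabaena strain and protocol, so I must establish it for Nostoc.

1. I will harvest at 12, 18, 24, 32, 40, 48 and 60 hours, carrying on regardless of blanks. This matters more than any imaging adjustment.

2. I need an abundant target, ideally 1,000 bases or longer, and nifD should qualify. I will cover it with 40–48 TAMRA probes, each 20 nucleotides long.

3. Formaldehyde-fixed filaments will go into 70% ethanol, with 3–5 hours at 4°C between two one-hour periods at room temperature. I will then hybridize, leaving part of every harvest unprobed.

4. Using 561 nm excitation, I will capture 565–580 nm for the probe and 660–700 nm for pigment, alongside brightfield.

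5. I will assign stages without seeing the FISH signal. Faded pigment identifies differentiating cells, and a thick envelope distinguishes the mature ones. Otherwise I could dismiss late bright cells as a new generation and throw away my answer. Each stage gets its own labeled fraction at every harvest.

6. For vegetative cells, I will use corrected signal = probe channel − k × pigment channel, where k is the probe-to-pigment channel ratio in unprobed vegetative cells. That ratio shifts unpredictably in heterocysts, so they get a semiquantitative comparison with stage-matched unprobed cells.

7. My specificity control must lack the probed region, since a downstream insertion can preserve signal. For dark heterocysts, I will check entry with a ribosomal RNA probe and measure nifD separately.

Even if labeling returns, my report must say that I may be seeing only an aging subset.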